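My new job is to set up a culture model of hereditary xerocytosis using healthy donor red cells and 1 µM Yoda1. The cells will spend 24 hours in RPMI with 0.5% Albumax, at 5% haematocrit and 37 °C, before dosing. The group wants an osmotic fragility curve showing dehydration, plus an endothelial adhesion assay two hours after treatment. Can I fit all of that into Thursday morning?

A morning won't be enough. Calcium and shape respond in minutes, but in this medium dehydration takes about 6 hours to become detectable. For the first 3 hours or so I should expect my curves to sit on top of vehicle.

So I need harvests at 6 and 24 hours, each with a DMSO flask of the same age. I'm looking for lysis to move toward lower tonicity. I also need a sample during the adhesion assay, since a shift on Friday can't tell me what state the cells were in at two hours.

For a positive control, I'll wash fresh cells and suspend them at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. They get 1 µM Yoda1 or DMSO for 30 minutes at 37 °C. A shift clears my stock and technique, without telling me how much drug is free in the medium.

I'll confirm any late shift by weighing pellets, drying them overnight at 80 °C, reweighing, and measuring potassium and sodium by flame spectroscopy. Water should drop as the curves move, and potassium loss should exceed sodium gain.

Could I speed things up? RPMI's 0.42 mM calcium might limit Gardos channel activation, but that's conjecture. Albumax binding, the higher haematocrit or preculture could be responsible instead, so extra calcium may not help.

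To find out, I'll split my usual preparation, at 5% haematocrit, among ordinary medium, medium brought to 2 mM calcium, and saline, then read fragility after 30 minutes of Yoda1 or vehicle. A shift in ordinary medium permits early sampling. If medium works only with extra calcium, I can supplement or wait. If only saline or the positive control shifts, I stay late. If nothing shifts anywhere, I check the drug and assay.

I'm booking Thursday afternoon and Friday morning as well.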